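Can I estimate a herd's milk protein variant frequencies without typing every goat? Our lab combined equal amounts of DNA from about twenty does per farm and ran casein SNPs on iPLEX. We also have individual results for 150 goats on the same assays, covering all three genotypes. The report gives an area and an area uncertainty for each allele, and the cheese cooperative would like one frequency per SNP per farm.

Yes, approximately, but dividing the areas as reported can suggest a variant on a farm that has none. Missing alleles often register a little area, probably from noise.

For goats and pools alike, let x be the A area minus its uncertainty and y be the B area minus its uncertainty. This can gather homozygotes into much narrower clusters without appreciably moving heterozygotes. Set aside wells where x + y falls short of about 3, change remaining negatives to zero, and find p = atan2(y, x)/(π/2) using radians.

Now average p for each genotype at each SNP, and interpolate pools so that the three means map to 0, 0.5 and 1. Suppose the means were 0.04, 0.44 and 0.80. A pool at 0.71 would have a B frequency of 0.5 + 0.5 × (0.71 − 0.44)/(0.80 − 0.44) = 0.875. Clamp values beyond the outer means. A heterozygote-only correction would miss that 0.80 already means pure B.

Subtraction has limited evidence behind it, and clean assays may gain little. Plot your clusters both ways, and type one pool's does separately to check that uncommon variants survive.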